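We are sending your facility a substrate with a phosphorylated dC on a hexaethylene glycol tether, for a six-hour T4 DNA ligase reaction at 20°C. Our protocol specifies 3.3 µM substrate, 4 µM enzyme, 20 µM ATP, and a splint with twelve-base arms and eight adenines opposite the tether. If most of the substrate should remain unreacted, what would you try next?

Most people would add ligase, but you already have more enzyme than substrate.

We would look instead at where a limp connector must cross an unbending stretch. When that stretch outruns the connector, the reacting ends are kept apart, and pushing the chemistry harder hardly helps.

Eight stacked adenines cover about 31 Å, against roughly 19 Å for your tether. Probably for that reason, you should expect essentially no product, which could easily be blamed on a bad substrate.

Change the splint, preferably before we start. Its unpaired bases need to fit the tether or loop out. Thymidines appear to loop out far better than adenines, but even eight thymidines yield under a tenth, so shorten the stretch as well. Order two thymidines between the same arms, keep your concentrations, and add 1.25 equivalents each of splint and acceptor. We would follow the reaction on a denaturing gel, expecting about 90% product by six hours.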